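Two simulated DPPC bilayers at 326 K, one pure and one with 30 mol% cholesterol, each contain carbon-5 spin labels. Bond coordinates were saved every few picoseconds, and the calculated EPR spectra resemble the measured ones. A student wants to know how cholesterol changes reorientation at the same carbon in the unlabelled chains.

A confined axis u, here the H–C–H or C–N–C plane normal, never entirely forgets its direction. Hence C(t) = ⟨P2(u(0)·u(t))⟩ falls from one to a plateau, S². Two relaxation processes give

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Integrating the bracket yields τeff = wτ1 + (1 − w)τ2. Confinement shortens this time, whereas slower diffusion lengthens it. Fixed-diffusion cone models miss that cancellation: cholesterol can raise host order at nearly constant τeff while the probe slows twofold. Therefore fit S and τeff separately for each species. Laboratories disagree, so check against NMR relaxation.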